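A stained biofilm well has a ring at the waterline and a film on its floor. Oxygen-free respiration can thicken mainly the floor film, but dissolving all the stain together lets a heavy ring obscure the gain.

Similarly, the kinase Akt binds a tiny fraction of certain protein complexes. Collect all those complexes, and a large change in the bound few disappears. In both cases, material that doesn't respond dilutes material that does.

**Exercise.**

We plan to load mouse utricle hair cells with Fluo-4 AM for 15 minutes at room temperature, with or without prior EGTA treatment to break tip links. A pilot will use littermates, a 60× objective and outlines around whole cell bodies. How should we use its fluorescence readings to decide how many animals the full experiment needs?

**Solution.** The calculation will rest on one average over unlike regions, and any unresponsive region makes the effect look smaller. In chick hair cells, the upper soma stays bright when transduction stops, probably because organelles trap dye even during brief, cool loading. It corresponds to the ring or the unbound complexes. If mouse cells are similar and half their signal is fixed, a 50% fall will read as 25%. At equal scatter, you would budget four times as many animals.

Settle the region first. Take whole-cell stacks and plot intensity from bundle to base in both groups. Persistent apical spots above a dimming base would support the suspicion. If you find them, measure from halfway down to just inside the basal pole, starting lower in every group if the spots require it. Chick cells lose about half their fluorescence there, but calculate numbers from your own basal difference and its variation between animals.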